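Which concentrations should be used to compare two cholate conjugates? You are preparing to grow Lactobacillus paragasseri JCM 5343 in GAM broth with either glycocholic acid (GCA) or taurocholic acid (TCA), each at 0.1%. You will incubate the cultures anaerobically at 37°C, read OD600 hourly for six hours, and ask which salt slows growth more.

The usual approach is to add every bile salt at 0.1% and assume the broth stays liquid, and its flaw appears when the panel includes glycodeoxycholic acid (GDCA). That salt seems to solidify GAM gradually at 0.1%, although the effect is not well documented. An assay containing it calls for a short pilot with hourly tilting, a starting dose of 0.05% GDCA, and MRS agar if higher doses are needed and the broth thickens.

Your panel contains only GCA and TCA. Both are usable at 0.1% with this strain, in this medium, for these six hours. GCA and GDCA have similar names and are both glycine conjugates, but they are different compounds. The ordinary procedure applies.

1. Prepare plain GAM, GAM with 0.1% GCA and GAM with 0.1% TCA from the same batch of medium. Allow them to become anaerobic and reach 37°C.
2. Reserve an uninoculated portion of each as its blank.
3. Inoculate replicate tubes to the same starting density, using the same preculture across all three conditions.
4. Read OD600 at the start and every hour for six hours, maintaining anaerobic conditions. Mix gently before each reading so that settled cells are resuspended.
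5. Subtract the matching blank. As in any turbidity assay, glance at the tubes for precipitate, which would add to the reading, and stay within the instrument's linear range.
6. Plot the curves and compare each salt with the bile-free control, using either the exponential growth rate or the increase in OD600. Repeat with independent precultures to judge whether a difference is consistent.
7. Report the strain, medium, incubation conditions and both concentrations.

Halving either dose would weaken the challenge for no benefit, and moving to agar would discard the time course you want. No separate flow pilot is needed. Run both salts at 0.1% as planned.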